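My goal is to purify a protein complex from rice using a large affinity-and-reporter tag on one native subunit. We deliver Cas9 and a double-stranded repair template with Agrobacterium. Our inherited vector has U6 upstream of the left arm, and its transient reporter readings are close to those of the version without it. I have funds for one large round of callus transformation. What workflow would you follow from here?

Spend a little on a third donor before paying for that round. Your two vectors show only that U6 is unhelpful in its present position and direction. Moved to the right end and reversed, it can increase knock-in severalfold. Settling for the promoterless vector could use up your budget without producing a line.

Start by cloning U6 outside the right arm, pointing back through the tag. Match everything else to your left-end and promoterless versions, and check that guide sites will excise each whole module from the T-DNA. Stay with U6 for now. Polymerase III may stop early, but a partial transcript may be enough to open the duplex.

Next, compare all three with one nuclease, one set of guides and an in-frame reporter carrying an intron. Calculate activity divided by promoterless activity at two days, over three or more independent experiments, and take the best forward. The usual screen is leaf infiltration, which is difficult in rice, so check that your transient assay reads clearly above background. If it does not, choose right-end reverse U6. That default rests on little evidence: the better end may vary by locus, and a role for transcription remains unproven without an inactive-promoter control.

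With only one round available, also consider vCas9, which makes staggered cuts, and donor tethering. Tethering needs piggyBac terminal repeats around the donor and integration-defective piggyBac transposase on the C-terminus of Cas9. Avoid the N-terminus, where the fusion cuts poorly. The benefits do not multiply, and roughly one plant in ten is a hopeful figure for everything combined.

Then size the round as n = ln(0.05)/ln(1−p), for a 95% chance of at least one knock-in. You need 32 plants if the frequency p is 9%, or about 100 if it is 3%.

Finally, sequence across both junctions from beyond the arms, confirm that the whole tag is present, and follow its segregation in the next generation.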